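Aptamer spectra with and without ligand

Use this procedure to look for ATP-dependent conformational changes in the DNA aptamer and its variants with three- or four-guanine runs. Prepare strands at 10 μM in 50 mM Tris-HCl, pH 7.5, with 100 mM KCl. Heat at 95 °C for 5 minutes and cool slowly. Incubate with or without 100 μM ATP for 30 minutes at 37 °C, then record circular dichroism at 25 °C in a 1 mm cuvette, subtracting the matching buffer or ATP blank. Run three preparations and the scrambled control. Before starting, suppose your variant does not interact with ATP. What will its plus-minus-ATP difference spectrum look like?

Let's write down what we subtract. One spectrum is DNA plus ATP, minus the ATP blank, and the other is DNA minus buffer. ATP is chiral and has its own circular dichroism, but signals from species that do not interact simply add, so its contribution cancels. We are left with the same DNA spectrum twice.

Now suppose we found a convincing difference without any binding, while the blanks and scrambled control looked fine. One route would be too little light passing through the combined sample, which neither blank would show. For a strand of roughly 30 bases at 10 μM in 1 mm, we expect an absorbance near 0.3 at 260 nm, and ATP adds about 0.15. That total is comfortably within range. Tris and chloride will add noise below roughly 210 nm, away from the bands we need.

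The other route is folding. Guanine-rich variants annealed in potassium may form mixed quadruplexes or multistranded assemblies that the scrambled strand cannot. That would matter if we were assigning a topology, but those structures appear in both samples and subtract out. To give a false difference, their proportions would have to diverge between the tubes. With the same annealing and incubation, we have little reason to expect that. ATP brings only a few tenths of a millimolar of counterions against 100 mM potassium, and 50 mM Tris holds the pH. Splitting each annealed preparation into the two tubes, with equal added volumes, keeps the comparison matched.

So we expect a flat line at zero, within noise, across roughly 220 to 320 nm, however strong the variant's own quadruplex bands are. A slight pipetting mismatch could leave a faint scaled copy of the DNA spectrum, but we should see no reproducible new band, shift or residual ATP signal.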